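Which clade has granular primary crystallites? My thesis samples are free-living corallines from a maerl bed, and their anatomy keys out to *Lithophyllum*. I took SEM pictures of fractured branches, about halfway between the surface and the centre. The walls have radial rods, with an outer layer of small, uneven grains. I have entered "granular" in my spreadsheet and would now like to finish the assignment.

Hold off on that entry, because you have probably photographed perithallus. In *Lithophyllum*, that tissue, and usually the epithallus, can look granular in a specimen that has rhomboidal plates. Rescore in the hypothallus, where the plates are regular. Loose branches often lack the basal layer, so find an overgrown conceptacle and use the flat-lying cells above its roof. View the outermost wall between filaments face-on in several cells. Reports from other labs vary and the evidence is modest, so try both tissues on a DNA-identified piece as well.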